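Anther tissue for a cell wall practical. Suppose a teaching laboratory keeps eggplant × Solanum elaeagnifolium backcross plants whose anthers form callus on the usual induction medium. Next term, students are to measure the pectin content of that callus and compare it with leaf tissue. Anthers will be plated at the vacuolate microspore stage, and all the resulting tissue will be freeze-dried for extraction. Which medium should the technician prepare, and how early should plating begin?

The choice of medium follows from the product wanted. In some of these backcross lines, well-staged anthers give nothing but callus on standard medium, yet form embryos in about a month on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside, set with Gelrite. A breeder who needs plants should therefore try that recipe alongside the standard one before rejecting a line or settling for slow regeneration from callus.

This practical, however, consumes the callus itself. No plants are needed, and steering the anthers towards embryos would work against the purpose. The usual medium already supplies the right tissue.

Select anthers rich in vacuolate microspores, about 5.5–6 mm long in these lines. Chill the buds for a day at 4 °C, plate the anthers, and give them eight dark days at 35 °C before continuing the usual culture at 25 °C. Callus takes around two months to emerge and needs further time to bulk up. The technician should prepare the standard medium, with 120 g/L sucrose and 5 mg/L each of 2,4-D and kinetin, and start a term ahead.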